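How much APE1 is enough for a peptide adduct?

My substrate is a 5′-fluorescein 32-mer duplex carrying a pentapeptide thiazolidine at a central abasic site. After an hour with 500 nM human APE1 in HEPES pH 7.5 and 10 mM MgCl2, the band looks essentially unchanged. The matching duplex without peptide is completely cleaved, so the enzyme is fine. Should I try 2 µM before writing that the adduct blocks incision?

You already have ample enzyme. The likely obstacle is 10 mM magnesium, which suits plain abasic sites but suppresses cleavage of this adduct. Your positive control cannot reveal that.

Set up a parallel reaction under nucleotide incision conditions: 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Lowering magnesium matters more than lowering pH, but check that carried-over EDTA doesn't remove it altogether.

Using freshly annealed duplex at 30°C, titrate APE1 and take samples at 0, 5, 10, 20, 30 and 40 minutes. Expect saturation near 20 nM and a half-life of roughly 15–20 minutes, though your peptide and sequence may differ. Past saturation, only waiting helps.

Track the adduct band itself, because contaminating abasic DNA yields the same 5′ product. Its loss must exceed that without enzyme and with 10 mM EDTA replacing magnesium. Then move the label to the 3′ end and look for a peptide-bearing fragment above the plain abasic product.

Write "blocks incision" only if prolonged incubation with excess enzyme fails in both buffers.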